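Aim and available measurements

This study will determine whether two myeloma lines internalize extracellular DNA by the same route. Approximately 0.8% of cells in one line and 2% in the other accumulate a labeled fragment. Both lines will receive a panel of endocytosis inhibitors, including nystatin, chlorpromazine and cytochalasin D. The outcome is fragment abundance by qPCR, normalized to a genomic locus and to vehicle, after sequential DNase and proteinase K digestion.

Interpret a drug condition only after showing that membrane leakage is small relative to that line's competent fraction. Damaged bystander cells can apparently retain enough DNA, despite digestion, to conceal inhibition or inflate the outcome tenfold or more. Because the drugs responsible vary between lines, a direct comparison could mistake differing fragility for differing pathways.

For each line, we will measure the competent fraction, f, by confocal imaging after protease stripping. Across each titration, an impermeant dye present during DNA exposure will give the leaky fraction above vehicle, d. Probe brightness in leaky relative to competent cells will give k.

To detect a 50% decrease, we will require the estimated artifact, kd/f, to stay below our chosen limit of 0.1. With k = 1, this permits leakage of 0.08% and 0.2%, respectively. Failing conditions will be repeated with sorted intact cells or another drug, or reported as leaving the pathway untested. Route assignment will require reproducible decreases with independent inhibitors.

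These safeguards are unvalidated, so we will check them against morphology and DNA-positive cell counts.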